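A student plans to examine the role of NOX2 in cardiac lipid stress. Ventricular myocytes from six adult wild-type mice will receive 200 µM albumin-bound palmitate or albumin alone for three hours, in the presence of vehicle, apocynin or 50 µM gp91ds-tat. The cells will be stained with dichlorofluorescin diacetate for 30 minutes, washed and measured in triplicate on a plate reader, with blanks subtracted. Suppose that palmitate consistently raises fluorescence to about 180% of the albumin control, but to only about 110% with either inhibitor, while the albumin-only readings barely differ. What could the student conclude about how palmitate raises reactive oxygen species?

The signal begins with superoxide, which dismutates to hydrogen peroxide. Much of that is consumed by cellular defences, while a fraction oxidises the trapped probe with help from iron or haem proteins. The fluorescent product must then stay in the cells through washing. An inhibitor could lower the reading at any of these steps without affecting NOX2.

That possibility is real for apocynin, which can scavenge oxidants and interfere with peroxidase chemistry, and whose activation is uncertain in cells lacking myeloperoxidase. However, gp91ds-tat is chemically unrelated and acts by blocking the association of p47phox with NOX2. Its cationic tat segment could affect membranes or dye retention, but a loss large enough to turn 180 into 110, roughly 40%, should also lower the albumin-only readings. Those barely move. An off-target explanation would therefore need two unrelated agents each to remove nearly all the palmitate response while sparing the baseline. That is much less likely than action on their shared target, although a scrambled tat peptide would be a useful confirmation.

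The other risk lies in tracing the signal back to its source. Oxidant from NOX2 may reach the probe directly, or it may provoke further production by mitochondria. Blocking a small initiating source could then remove most of the signal, and this probe cannot distinguish the two routes. Such amplification is plausible in mitochondria-rich myocytes, but it limits only the claim about where the oxidants are made, leaving the requirement for NOX2 intact.

The student can reasonably conclude that palmitate raises oxidant levels in these myocytes largely through a NOX2-dependent process. Either inhibitor cuts the excess from about 80 points to 10, removing roughly seven-eighths of the fluorescence increase. This does not mean that NOX2 itself produces that fraction of the oxidants, nor does it show how palmitate activates the enzyme.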